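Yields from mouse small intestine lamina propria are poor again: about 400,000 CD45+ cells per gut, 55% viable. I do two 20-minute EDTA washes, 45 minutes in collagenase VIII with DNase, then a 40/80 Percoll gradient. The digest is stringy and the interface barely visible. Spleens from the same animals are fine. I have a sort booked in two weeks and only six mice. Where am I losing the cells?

Most likely the cells are dying in the digest, then getting trapped in DNA and mucus and lost on the strainer and Percoll. I'd expect a few million CD45+ cells at over 80% viability. Fix these in order:

1. The digest is probably too harsh. Collagenase VIII varies by lot, and 45 minutes is long for small intestine. Mince and shake for 15 to 20 minutes at 37°C in 10 ml of prewarmed RPMI with 5% FBS, 0.5 mg/ml collagenase and 0.1 mg/ml fresh DNase I. Strain into cold medium and redigest only the leftover pieces for 10 minutes.

2. EDTA and mucus may be carrying over. EDTA inhibits both enzymes, which would explain the strings. Remove fat and Peyer's patches, add 1 mM DTT to the first wash, and shorten both washes to 15 minutes. Shake hard after each, then rinse in EDTA-free medium at least twice, until clear.

3. The gradient may be taking much of what remains. For sorting, resuspend in room temperature 40% isotonic Percoll, spin at 600 g for 15 minutes without the brake, and keep the pellet.

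Use one mouse this week, splitting the gut lengthwise to compare your current washes and digest with the revised ones. Count live CD45+ cells with beads before and after Percoll. Poor viability beforehand implicates the digest or washes, low counts with intact tissue suggest inhibited or weak enzyme, and a large drop afterwards implicates the gradient.

Use a second mouse to rehearse with your full panel, keeping four for the sort. If viability was still poor, switch that rehearsal to Liberase TL at about 0.1 mg/ml for 30 minutes. If Percoll was the problem, replace it with CD45 magnetic enrichment.

On the day, get each gut opened and rinsed in cold buffer before taking the next mouse, since intestine deteriorates much faster than spleen.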